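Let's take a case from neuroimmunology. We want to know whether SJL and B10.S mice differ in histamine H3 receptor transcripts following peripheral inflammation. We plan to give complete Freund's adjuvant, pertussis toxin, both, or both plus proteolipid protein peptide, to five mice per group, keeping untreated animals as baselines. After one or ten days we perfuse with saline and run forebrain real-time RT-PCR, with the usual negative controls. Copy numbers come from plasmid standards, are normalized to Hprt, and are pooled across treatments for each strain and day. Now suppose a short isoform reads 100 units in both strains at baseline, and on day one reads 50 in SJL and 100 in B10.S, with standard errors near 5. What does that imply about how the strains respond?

We begin with each strain's own baseline. Both start at 100 units, and by day one SJL has fallen by half while B10.S shows no net change. The day-one gap of 50 has a standard error of about 7. If we allow similar uncertainty in the baselines, the difference between the two responses is still about five standard errors, well beyond sampling noise.

We might wonder whether pooling four treatments has distorted this picture. Both strains receive the same treatments in equal numbers, so the mixture itself cannot create a strain difference. Could a single treatment be responsible for the SJL fall? Even if it abolished the transcript, with the other three groups remaining at 100, the pooled mean would only drop to 75. Two groups at zero and two at 100 would give 50, but the standard error across those twenty mice would then exceed 11. Our standard error of 5 implies a standard deviation of about 22, including all variation between treatments and between animals, so the fall must be broadly shared.

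The same limit applies to B10.S. If two treatments halved expression and two raised it to 150, the mean would stay at 100, but the standard error would again be more than twice what we see. Smaller differences between treatments may exist, yet they would not overturn the contrast between strains, which is the question we asked.

We therefore conclude that the strains regulate this transcript differently after peripheral inflammation. From the same resting level, SJL mice reduce forebrain expression of the short H3 receptor isoform by about half within one day, relative to Hprt, whereas B10.S mice keep it close to baseline.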